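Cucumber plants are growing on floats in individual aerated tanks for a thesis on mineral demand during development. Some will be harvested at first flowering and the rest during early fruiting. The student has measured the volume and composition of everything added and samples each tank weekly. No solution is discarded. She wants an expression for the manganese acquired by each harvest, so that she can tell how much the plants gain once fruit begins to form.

Begin with conservation of mass. Let I be the manganese supplied through the first fill, refills and pH control. At harvest, an amount U has entered the plant, C × V remains dissolved, and an amount X is elsewhere. Thus I = U + C × V + X, which rearranges to I − C × V = U + X.

Water measurements supply only the left side. Since X cannot be negative, depletion sets an upper limit on U.

For most nutrients, X is small enough to neglect. For manganese, it runs from zero to over half of depletion, and it can be large despite chelation and a pH of 5.8. Its cause is unconfirmed. Its share may also change with growth stage, so no constant multiplier recovers U, and faster depletion at fruiting need not mean greater demand.

U must therefore be measured independently as U = Σ(dry mass × tissue concentration). She should dry, weigh and analyze young leaves, mature leaves, stems, fruit and roots. Roots belong in U and cannot explain X. The difference in mean U between harvests gives the gain she wants, while X is reported as unaccounted for.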